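In replica-exchange molecular dynamics (REMD) of cyclic peptides, it is unsafe to treat matching repeats as convergence and blame any mismatch with experiment on the solvent model. Repeats can agree closely on a non-native structure while another sampler, with the same force field and solvent, favors a different one. For cyclic peptides in implicit solvent, repeats of one protocol agree better than different protocols do.

For structure prediction, pool protocols:

1. Run implicit-solvent REMD separately with Amber96 and Amber14SB, using OBC solvent, eight replicas spanning 300–455.5 K, 1 μs per replica and exchanges every 1 ps.
2. Run 10 μs of simulated tempering with each force field, using eight temperatures spanning 300–500 K and exchanges every 6 ps. Use OBC for Amber96 and GBN2 for Amber14SB.
3. Discard the first 10%, keep the 300 K frames, and concatenate equal numbers from each protocol.
4. Align the frames, keep backbone principal components covering 80% of the variance, cluster with HDBSCAN, and take the largest cluster's centroid.

Expect a near-native prediction for most peptides, typically about 1 Å backbone RMSD from experiment. That is comparable to the best single protocol, without needing to know which one that is, and costs less than one explicit-solvent run. Wrong basins tend to differ between protocols, so pooling dilutes them whatever their cause, though one that recurs can still win.

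Simulations that share a barrier can agree without reaching equilibrium, and ring closure couples backbone torsions. In one cyclic octapeptide, Amber14SB's ψ parameters slow escape from a non-native basin whose exit requires two adjacent ψ angles to flip together, even with a ladder reaching 455 K. Either raising the maximum temperature or substituting Amber96 ψ parameters allows escape without changing the solvent. The solvent model may still deepen such a basin, and heating would not correct that equilibrium bias.

To check a suspicious cluster, rerun with only the temperature ceiling raised. If its 300 K population shrinks well beyond the spread between repeats, treat it as a trap; if it persists, the cause remains open.

This advice covers unbound cyclic peptides of about 7–10 residues, mostly mixed-chirality designs. Standard Amber14SB REMD often works for these, but no single protocol is reliable for all of them. Bound, N-methylated and longer peptides are untested, so do not trust matching repeats alone for them either.

By default, pool both samplers and both force fields rather than only repeating one protocol, and challenge a suspicious cluster with a hotter ladder before blaming the solvent.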